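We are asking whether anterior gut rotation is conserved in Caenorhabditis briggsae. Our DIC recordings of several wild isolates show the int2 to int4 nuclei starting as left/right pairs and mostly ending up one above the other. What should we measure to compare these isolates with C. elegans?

Measure cell boundaries, because nuclei can stack vertically inside cells that never moved, disguising even near-total failure to rotate. Label intestinal and surrounding membranes in different colours, and reslice confocal stacks across each ring. Count a rotation only when both boundaries have left the dorsal and ventral midlines in the same rotational direction, placing one cell above the other. Follow the original right cell about every eight minutes to detect reversed turns. These criteria come from C. elegans, so establish timing and landmarks in your own isolates first.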